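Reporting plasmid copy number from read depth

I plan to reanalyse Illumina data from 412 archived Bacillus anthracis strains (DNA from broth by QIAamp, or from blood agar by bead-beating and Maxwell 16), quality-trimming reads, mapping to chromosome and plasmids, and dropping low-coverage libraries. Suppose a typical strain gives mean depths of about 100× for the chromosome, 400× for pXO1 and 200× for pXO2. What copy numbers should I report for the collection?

Report about four copies of pXO1 and two of pXO2 per chromosome for a typical strain. Calculate the ratio for each strain, then give the collection's median and spread, counting strains that lack a plasmid separately.

Mean depth already accounts for sequence length, and dividing by chromosomal depth from the same library cancels sequencing effort, so the estimates are 400/100 and 200/100. They are averages per chromosome equivalent, since a growing cell can contain more than one chromosome.

The two extraction methods would distort these ratios if they recovered plasmid and chromosome very differently. However, both purify total DNA, with no plasmid-selective step such as alkaline lysis. The plasmids are also large, roughly 182 and 95 kb, so they mostly shear and purify much as the chromosome does, and their base composition is similar to it. Differences in lysis mainly change the yield of all three together. A modest shift between protocols is possible, so list the method with each strain, but it is unlikely to overturn the rounded figures of four and two.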